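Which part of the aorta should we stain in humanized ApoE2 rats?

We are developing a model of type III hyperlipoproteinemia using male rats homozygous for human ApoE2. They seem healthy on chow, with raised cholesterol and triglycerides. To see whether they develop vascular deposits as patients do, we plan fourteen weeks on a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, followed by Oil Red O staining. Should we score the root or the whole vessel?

Simply answering "the root" would leave you with a study that may have no survivors to score. On that diet, ApoE2 rats can all die or need euthanasia within roughly one to three weeks, apparently from fat emboli. ApoE knockouts can likewise die within two weeks, with pulmonary edema. Both clear lipoproteins poorly, so the months of tolerance seen in wild-type rats do not carry over. Death is often too sudden for weights or liver tests to warn you.

I would work in this order.

1. Look at roots from chow-fed animals first. Your rats are already hyperlipidemic, and that may answer your question.

2. If you need a dietary push, select something milder, such as a Western diet without cholate. No safe fat level is known, and phasing a diet in cannot be trusted to protect them.

3. Give it to just a few ApoE2 rats for a minimum of four weeks, holding the rest on chow. Observe respiration and activity at least twice a day from the outset, and euthanize any animal laboring to breathe.

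4. Run cholesterol and triglycerides at baseline, around day five and every week. A continuing steep climb means withdrawing the feed.

5. Necropsy losses promptly. Stain frozen lung, right ventricle, aorta and kidney with Oil Red O, since paraffin processing removes fat. Reject any diet that causes emboli or edema.

6. Run the full study with chow controls for every genotype and continued observation, because a successful pilot cannot exclude later deaths.

7. Score the root on ten sections spaced about 180 µm through the valve. Each rat's result is its mean of 100 × stained plaque area / root area.

This warning rests on male Sprague Dawley rats from a single laboratory, with causes inferred after death. Others report mixed outcomes, so let your pilot show how your line responds.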